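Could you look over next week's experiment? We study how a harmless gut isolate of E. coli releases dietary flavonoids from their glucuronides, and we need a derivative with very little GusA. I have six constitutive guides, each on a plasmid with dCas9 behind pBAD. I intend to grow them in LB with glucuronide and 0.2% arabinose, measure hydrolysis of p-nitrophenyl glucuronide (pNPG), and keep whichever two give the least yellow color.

A quick ranking would credit your guides with the sugar's work. That much arabinose can suppress GusA on its own, making poor guides look excellent and leaving even a matched control too low for useful comparisons. Make arabinose-free growth your standard condition, since basal pBAD expression can already give around 100-fold knockdown.

1. Dilute overnight cultures of a no-guide strain and your likeliest guides 1:50 into selective LB with 1 mM pNPG and no added sugar. Include a no-guide culture lacking pNPG.
2. After three hours at 37°C, wash away the yellow product, record OD600, and permeabilize with SDS and chloroform.
3. Combine 20 µL of cells with 80 µL of buffered 1.25 mM pNPG, and follow absorbance at 405 nm.
4. Divide each linear slope by OD600, then divide the induced control's value by each guide's.

Look for about a hundredfold rise with pNPG that good guides largely cancel, then test all six. Your isolate's leakiness is unknown, so if every guide disappoints, raise arabinose from very low doses, rejecting any that lowers control activity.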